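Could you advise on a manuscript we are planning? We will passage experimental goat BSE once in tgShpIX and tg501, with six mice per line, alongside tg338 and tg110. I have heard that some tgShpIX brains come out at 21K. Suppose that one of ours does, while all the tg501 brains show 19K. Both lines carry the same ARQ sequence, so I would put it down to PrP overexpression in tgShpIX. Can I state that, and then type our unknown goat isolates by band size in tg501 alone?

No to both. Goat BSE does give 21K in a minority of tgShpIX mice and only 19K in tg501. Overexpression is a candidate explanation, as is genetic background, but neither is proven. Even a real difference between the lines is unsettled, since six mice can easily miss a minority type. Describe the bands and offer the cause as a possibility.

Band size also fails in the other direction. Scrapie occasionally gives 19K in ARQ mice, and often does so in VRQ and bovine PrP mice.

For each unknown, put one homogenate into either ARQ line, tg338 and tg110. Multiply each line's fraction positive by its mean survival score, using 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day intervals, and 0.17 from day 600. BSE leaves tg338 about 0.5 or more below both others. That margin is unproven for field BSE, so first check that it separates your references.

Blot every positive brain, look for mostly diglycosylated PrPSc in tg110 to confirm BSE, and make a call only when profile and blots agree.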